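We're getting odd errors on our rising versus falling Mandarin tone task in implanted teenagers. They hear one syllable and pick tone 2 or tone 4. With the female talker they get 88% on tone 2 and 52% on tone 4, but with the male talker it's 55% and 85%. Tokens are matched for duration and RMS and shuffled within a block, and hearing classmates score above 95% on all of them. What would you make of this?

They're probably using pitch height in place of contour, calling the high voice rising and the low voice falling. Accuracy is 70% for both talkers, so what flips is the bias. Implants convey contour weakly, and shuffling talkers lets the jump between voices dominate.

Rerun with talkers blocked, about 40 trials each after practice, and compare d-prime and criterion. The bias should shrink. Meanwhile, check whether it's strongest just after a talker switch in your existing data.

If it survives blocking, resynthesise both voices with identical contours at three mean pitches. Responses that follow mean pitch confirm the height account. If they follow the talker, try flattening the amplitude envelopes, since RMS matching leaves loudness contours that implant users rely on.

To measure contour sensitivity with little height bias, add odd-one-out trials using one voice, with rises and falls spanning the same pitch range. That tests discrimination only, so keep the labelling task.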